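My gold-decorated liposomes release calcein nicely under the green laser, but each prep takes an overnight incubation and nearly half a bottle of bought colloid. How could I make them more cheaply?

Make your own citrate gold, which is the smallest change to a working system. A gram of HAuCl4 trihydrate gives about 10 litres at typical commercial strength.

1. Boil 100 mL of 0.25 mM HAuCl4 in very clean glassware, quickly add 2.5 mL of 1% trisodium citrate with vigorous stirring, and boil for 15 minutes. Expect particles of roughly 15 to 20 nm, peaking near 520 nm. Keep metal spatulas away from the gold salt, and refrigerate the colloid without freezing.
2. Try a half, a quarter and an eighth of your usual gold per lipid, since much of it may never attach. Keep the lowest dose that gives good release.
3. Compare one hour, three hours and overnight. If binding is slow and you can change the formulation, about 5 mol% DPTAP or DOTAP in otherwise neutral liposomes captures citrate gold within minutes, though it can cause clumping and leakage. If you use a phosphothioethanol anchor, its negative charge repels citrate gold in low salt, so add enough cationic lipid to turn the zeta potential positive.

If time matters most, you can instead grow gold directly on the liposomes with HAuCl4 and ascorbic acid. That takes minutes, but size is harder to control and the absorbance can shift away from your laser.

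Save some bought colloid as a benchmark, and compare preps at matched absorbance, including a dark control and Triton lysis for total release.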